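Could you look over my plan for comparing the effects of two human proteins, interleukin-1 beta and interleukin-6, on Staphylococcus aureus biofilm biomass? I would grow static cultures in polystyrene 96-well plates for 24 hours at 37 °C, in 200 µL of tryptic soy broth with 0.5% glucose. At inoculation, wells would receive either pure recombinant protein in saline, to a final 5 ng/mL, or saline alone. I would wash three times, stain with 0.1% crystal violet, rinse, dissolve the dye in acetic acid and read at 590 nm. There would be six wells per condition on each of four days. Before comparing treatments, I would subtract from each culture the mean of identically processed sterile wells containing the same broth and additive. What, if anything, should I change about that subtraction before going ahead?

The subtraction is meant to remove dye retained by the plastic, broth and additive, along with the optical background. It would mislead if sterile wells missed a source of staining that differed between treatments and was unrelated to biofilm.

One candidate is the added protein, which might be trapped in biofilm and bind dye there. However, each well receives only 5 ng/mL × 0.2 mL = 1 ng, far too little to stain measurably. The protein might also coat the polystyrene, but broth peptides vastly outweigh it, and the blanks contain the same additive. Carrier protein is not an issue with pure preparations in saline.

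Another possibility is that biofilm covers plastic that would otherwise take up dye, so that the blank slightly overcorrects. Staining of rinsed polystyrene is normally small beside that of S. aureus biofilm grown with glucose, and any such error should be similar across conditions.

Cultures also acidify the broth and deposit cells, which sterile wells cannot mimic. Yet all conditions share the same medium and three washes, and the cells and matrix that remain attached are the biomass being measured. A cytokine could alter that amount by changing growth, but this would affect the explanation for a difference without invalidating the subtraction.

Finally, variation in staining and rinsing could shift the background between runs, but identically processed blanks track that shift.

Nothing about the subtraction needs changing, and it can go ahead as planned. The blanks should be low and nearly identical for saline, interleukin-1 beta and interleukin-6. Confidence in the correction is high, whether or not either protein turns out to affect biomass.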